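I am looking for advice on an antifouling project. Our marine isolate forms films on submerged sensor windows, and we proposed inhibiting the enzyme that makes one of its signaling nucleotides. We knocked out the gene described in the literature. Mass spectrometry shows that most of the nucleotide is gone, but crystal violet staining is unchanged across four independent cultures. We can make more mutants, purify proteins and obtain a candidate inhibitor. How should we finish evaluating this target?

The usual approach is to treat product loss as proof that the knockout worked, then reject the target because the film persists. Its flaw is assuming that the copy making most of the product also controls the behavior. Acinetobacter baumannii shows how these can separate: without PPK1B it has less polyphosphate but normal biofilm, and without PPK1A it has roughly normal polyphosphate but less biofilm. The first two steps below therefore matter most.

1. Search your own isolate's genome by protein similarity, since names and papers can miss paralogs. Include other families that make the nucleotide, and confirm which copy you removed. Finding only one enzyme would largely remove this concern.

2. Make a mutant of every copy, and measure nucleotide and film separately. Keep mutants with normal nucleotide levels, and do not dismiss an isoform for weak activity in vitro. If no single mutant changes the film, test combined mutants for redundancy.

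3. Use the same phase variant and passage history throughout. Compare fresh with passaged cultures, because passage can shift biofilm readings.

4. Verify the inhibitor against each purified isoform. Use dose-response and growth curves to select a concentration that does not slow growth, then give inhibitor or vehicle to the parent and every mutant.

5. Fit a two-way ANOVA, film = genotype + treatment + genotype × treatment, with Tukey comparisons. The relevant mutant should resemble the treated parent and lose nothing more on treatment. Check against blanks that staining has not simply bottomed out. A mutant that still responds points to another target, possibly a remaining paralog.

6. Confirm by complementation or an independent allele. Report each isoform and endpoint separately, and reject the family only after covering every copy.

The Acinetobacter evidence comes from one strain, its mechanism is unknown, and results elsewhere are mixed. Let your own mutant panel decide whether the pattern holds, and test performance on sensor windows separately.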